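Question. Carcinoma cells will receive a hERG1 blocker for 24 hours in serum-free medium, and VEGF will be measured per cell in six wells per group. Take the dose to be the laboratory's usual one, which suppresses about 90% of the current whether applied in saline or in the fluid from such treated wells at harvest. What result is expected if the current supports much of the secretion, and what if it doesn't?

Model answer. A concentration familiar from brief recordings is being used in a long culture, which raises the possibility of underdosing. Some inhibitors weaken in medium, even quickly and without serum, possibly by being bound or degraded. The current then persists, and secretion stays level whether or not it depends on the channel.

That false negative requires the culture fluid to lose its blocking activity. Here it still suppresses about 90% of the current at harvest, after a whole day with the cells. There is thus no reason to raise or replenish the dose.

The experiment should run as written. If the current supports much of the secretion, VEGF per cell should fall relative to vehicle. If not, it should stay level, and that null would count against a major role.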